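Reading that TRPM6/TRPM7 ion channels resist inhibition by magnesium-ATP, you might fill a recording pipette with it and expect a full current. But that report concerns overexpressed channels. Native ones in mouse placental stem cells are only partly protected, for unresolved reasons, and give much less current than predicted. In general, behaviour at artificial abundance may conceal what happens at natural levels.

Exercise

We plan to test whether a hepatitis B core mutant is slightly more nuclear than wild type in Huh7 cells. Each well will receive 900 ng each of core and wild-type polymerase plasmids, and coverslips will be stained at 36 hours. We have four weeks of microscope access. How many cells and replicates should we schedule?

Solution

Like the pipette calculation, this schedule would rest on a system with one component in unnaturally rich supply. There it is the measured channel, while here it is a partner, polymerase, so that is the plasmid to reduce. The analogy cannot give the direction of error. Experience does: excess polymerase tends to keep core in the cytoplasm. More counting could simply make you confident in an underestimate.

Spend the first week on conditions. With core plasmid constant at 1,750 ng, test 0, 60, 125 and 250 ng of polymerase plasmid on a known nuclear mutant, balancing with empty vector. Stay below 1:5, and go lower if nuclear staining declines with dose. Survey wild type across a few doses and times too, since it can be nuclear before it accumulates.

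Then schedule three independent experiments, scoring about 500 core-positive cells per coded sample. Match dose, time and antibody, and verify comparable expression by blotting.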